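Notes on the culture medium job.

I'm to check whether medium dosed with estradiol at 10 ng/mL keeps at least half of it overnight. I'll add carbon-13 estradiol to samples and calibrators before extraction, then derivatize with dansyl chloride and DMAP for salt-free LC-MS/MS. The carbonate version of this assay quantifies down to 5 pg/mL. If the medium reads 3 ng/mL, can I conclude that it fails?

Extraction losses are the obvious objection, but the labelled standard goes in first and shares them.

I do notice a reaction being run with a stand-in promoter, which can mean less product and weaker peaks. DMAP gives about 70% of the carbonate yield with dansyl chloride, and 40% with pyridine-3-sulfonyl chloride, although it works with an activated aryl fluoride. That is why salt-free trace sulfonylation calls for quinuclidine in acetonitrile, which matches the buffer.

To mislead me, though, the shortfall would have to shift the ratio or push a peak below the limit. Analyte and standard react together, so the ratio holds. The limit might rise to about 7 pg/mL, and 3 ng/mL is some 400 times higher. I'll run it with DMAP as planned, and report such a reading as a failure.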